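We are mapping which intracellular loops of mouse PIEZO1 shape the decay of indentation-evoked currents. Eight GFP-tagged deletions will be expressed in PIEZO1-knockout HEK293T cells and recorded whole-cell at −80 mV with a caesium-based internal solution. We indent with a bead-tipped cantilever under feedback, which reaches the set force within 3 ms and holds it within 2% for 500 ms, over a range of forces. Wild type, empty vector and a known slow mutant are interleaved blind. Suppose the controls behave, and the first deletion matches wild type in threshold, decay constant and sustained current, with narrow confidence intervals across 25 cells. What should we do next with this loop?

Before we set this loop aside, we should ask whether our stimulus could hide a real effect. The cantilever holds force steady, but a cell creeps under load, so the bead can keep sinking while membrane tension redistributes over the 500 ms. Our decay constant may therefore combine channel inactivation with cell mechanics. That would matter if we were claiming an intrinsic gating rate. Here we are comparing constructs in the same cells under the same loading, and the known slow mutant reads as slow, so mechanics cannot be setting the decay alone. Hiding a substantial change would require an improbable cancellation that also preserved threshold and sustained current.

Could the rise time conceal faster inactivation? Wild-type PIEZO1 at −80 mV typically decays over ten to a few tens of milliseconds, comfortably longer than our 3 ms step. A meaningful acceleration would still shorten the measured decay or shrink the response. Whole-cell dialysis and repeated indentation can also alter kinetics as a recording ages, but blind interleaving gives both constructs the same exposure, and large uncontrolled drift would be hard to square with narrow intervals across 25 cells.

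We might also wonder whether the current really comes from the deletion. The knockout background removes endogenous PIEZO1 that could supply normal subunits, and the empty vector controls for other mechanically evoked currents. The mutant evidently reaches the surface and opens at the usual force, so a separate trafficking assay would not change our reading. The loop could matter at positive voltages or in another cell type, but those possibilities lie outside the map we set out to make.

We will record this loop as dispensable for normal decay of indentation-evoked currents under these conditions, report the confidence intervals as the limits on any effect, and move to the remaining seven deletions with the protocol unchanged. We are confident in that call, and the loop needs no subdivision or further recordings.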